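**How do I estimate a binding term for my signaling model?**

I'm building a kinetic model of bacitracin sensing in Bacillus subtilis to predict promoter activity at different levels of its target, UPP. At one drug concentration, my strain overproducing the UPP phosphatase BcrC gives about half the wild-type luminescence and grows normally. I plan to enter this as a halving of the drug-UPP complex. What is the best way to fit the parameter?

That ratio could build an artifact into every prediction. BcrC overproduction can cost half the output nonspecifically while leaving growth intact. At low occupancy, complex ≈ [drug][UPP]/Kd, so UPP abundance should appear in the half-maximal dose, with EC50 roughly proportional to 1/[UPP].

Collect subinhibitory dose-response curves, including zero, at about 30 minutes. Add a bcrC knockout, because UPP buildup may give the clearer shift. Keep each strain's raw plateau in luminescence per OD as a separate amplitude parameter. Normalize each curve between its own extremes, fit y = 100/(1 + (EC50/dose)^h) with Hill slope h, and use an extra sum-of-squares F test to decide whether EC50 differs.

Assign a shift to UPP only if the shape holds and both the mersacidin response and PsdAB's nisin response are unaffected. Even then, you cannot get an absolute Kd this way.

Labs report mixed outcomes with this approach. Before trusting the parameter, check it with a complemented knockout and with BceAB expressed independently of its feedback loop.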